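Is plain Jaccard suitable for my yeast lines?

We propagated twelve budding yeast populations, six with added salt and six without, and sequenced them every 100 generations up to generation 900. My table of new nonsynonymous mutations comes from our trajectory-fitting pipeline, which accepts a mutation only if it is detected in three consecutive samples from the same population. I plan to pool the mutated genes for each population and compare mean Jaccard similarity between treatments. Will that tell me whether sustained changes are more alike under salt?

The detail that matters is your pipeline's requirement for three consecutive detections. It means you can go ahead as planned.

Pooling a time series causes trouble when the lists include mutations seen on just one date. These tend to be private to a population, so they swell the Jaccard denominator, and the treatment with more of them looks less parallel. Such data need analysing with and without those mutations, even after a frequency cutoff. Every mutation in your table has already been seen at least three times in its own population, so a further persistence filter would remove nothing.

For each of the fifteen pairs within a treatment, divide the number of genes mutated in both by the number mutated in either. Average those values and subtract the unsalted mean from the salted mean. Because the pairs share populations, get your P value by reassigning the twelve populations to two groups of six and recalculating the difference for every assignment. Report both means and their difference, and state the pipeline's acceptance rule in your methods.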